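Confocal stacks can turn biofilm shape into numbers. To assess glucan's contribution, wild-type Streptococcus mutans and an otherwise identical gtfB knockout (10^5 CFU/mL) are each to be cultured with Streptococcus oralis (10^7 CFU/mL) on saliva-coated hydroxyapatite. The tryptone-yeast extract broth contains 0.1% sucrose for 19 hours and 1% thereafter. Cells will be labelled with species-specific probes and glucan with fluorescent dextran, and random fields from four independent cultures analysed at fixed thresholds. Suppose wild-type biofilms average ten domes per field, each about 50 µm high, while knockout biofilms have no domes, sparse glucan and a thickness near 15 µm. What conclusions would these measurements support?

Your glucan starts as sucrose, which the cells can either ferment or polymerise outside themselves. GtfB makes much of the insoluble polymer that binds S. mutans into clusters. Without it, GtfC, GtfD and the S. oralis enzyme still make some glucan, so a sparse residual signal makes sense.

I did consider whether the knockout might just grow slowly, especially as it starts outnumbered a hundredfold. It would take a substantial defect to abolish domes, though, and GtfB is a secreted enzyme that is not needed for sugar uptake, glycolysis or division. A modest slowdown should give you smaller or fewer domes. You may well find fewer mutant cells on the disc, but poorly anchored cells leaving with the medium or washes are an expected consequence of losing the glucan.

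Next, the polymer has to become a signal. Fluorescent dextran supplied during growth is incorporated by glucosyltransferases, so removing one could reduce labelling as well as synthesis, and a fixed threshold will discard faint material. That could affect the exact fold reduction in glucan. To overturn the reading, however, abundant unlabelled matrix would have to remain, even though the other enzymes also incorporate dextran. Your cell probes give the shape independently, so unlabelled glucan would not hide domes. The difference between 50 and 15 µm is also far beyond axial resolution, and signal loss with depth would tend to understate the thicker biofilm.

You can conclude that gtfB is required for normal glucan accumulation and dome formation in this mixed biofilm under these conditions, and that the remaining enzymes do not compensate. The results support GtfB-derived glucan as the scaffold for the roughly 50 µm domes, with a flat layer of about 15 µm still able to attach without it. They do not by themselves establish effects on acid retention, antimicrobial tolerance or caries.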